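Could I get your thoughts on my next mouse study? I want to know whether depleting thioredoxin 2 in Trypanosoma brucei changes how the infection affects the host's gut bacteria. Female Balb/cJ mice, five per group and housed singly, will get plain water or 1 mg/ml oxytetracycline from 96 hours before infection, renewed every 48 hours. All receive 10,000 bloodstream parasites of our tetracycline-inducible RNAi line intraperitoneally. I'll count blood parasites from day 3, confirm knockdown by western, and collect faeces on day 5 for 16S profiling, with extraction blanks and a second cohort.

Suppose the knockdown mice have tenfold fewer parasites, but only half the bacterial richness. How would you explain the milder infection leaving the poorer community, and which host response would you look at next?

I'd put the poorer community down to the oxytetracycline, and I wouldn't pursue a host response yet.

Only your knockdown mice drink it, and by sampling they will have had nine days of a broad-spectrum antibiotic. At roughly 3 to 5 ml of water a day, that's 3 to 5 mg per mouse, much of which stays in the gut. That could readily halve richness without any parasites present. So there's no paradox: induction can lower the parasite count while the inducer separately removes bacteria. A second cohort would reproduce the same confounding, and neither the blanks nor the western would expose it.

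Could the drug also explain the lower parasitaemia? Knockdown is the likelier cause, as trypanosomes tolerate inducing concentrations well, but an effect through the mouse or its flora needs a control too.

I'd add mice infected with the parental line lacking the RNAi construct, with and without oxytetracycline, plus uninfected mice on each kind of water. Collect faeces before the drug, just before infection and on day 5. I'd expect richness to be falling before the parasites go in.

Your key comparison is then RNAi versus parental parasites, both on the drug. Even that tests an already disrupted community, so to study normal flora you would need antibiotic-free depletion. Only if a difference survives matched treatment would I move on to gut inflammation, starting with faecal lipocalin-2.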